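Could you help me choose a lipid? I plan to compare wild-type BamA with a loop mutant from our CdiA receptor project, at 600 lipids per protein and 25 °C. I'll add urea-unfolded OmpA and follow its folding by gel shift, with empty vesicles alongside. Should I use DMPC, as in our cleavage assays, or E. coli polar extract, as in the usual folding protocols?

Use the extract. Taking a lipid from established protocols can go wrong if your assay relies on a different activity of the protein. That happens with CdiA, which seems to dock on BamA and insert itself, and which shows no detectable cleavage in extract even though barrels fold there.

Your mutant comes from that project, but your tubes contain no CdiA. OmpA is a barrel, and you are measuring the very activity that extract is known to support. Its resistance to unassisted folding helps you see BamA's contribution. Follow the usual protocol, with each BamA in the full BAM complex and SurA added, since BamA alone is only weakly active in extract, and compare both with your empty vesicles.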